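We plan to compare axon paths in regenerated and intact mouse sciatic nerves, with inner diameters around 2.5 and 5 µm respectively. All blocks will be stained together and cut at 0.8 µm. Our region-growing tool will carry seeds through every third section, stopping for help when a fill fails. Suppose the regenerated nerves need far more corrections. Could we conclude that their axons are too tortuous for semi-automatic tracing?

Uneven staining between batches would be the usual suspect, but your blocks will share one run.

I would look instead at the length of the step over which a position is handed on. Whenever a method starts its search where the target last was, longer steps allow more displacement, and the smallest targets are the easiest to miss. A difference in size can then pass for a difference in behaviour.

Your seeds must cross 2.4 µm, and your regenerated axons fall below 4 µm, where most failures occur. Their interiors are narrow, so ordinary wandering or slight misalignment is probably enough to leave a seed outside. They could stop the tool more often even if they were no more tortuous than the controls. You might both misdescribe them and abandon a workable method.

For axons this small, skipping sections increases total corrections, because failures per step rise faster than the number of steps falls. Allow roughly 45% extra for every third section, though that figure rests on limited evidence. A calculation of drift from tilt won't warn you, since it assumes straight, regular tubes.

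Before considering any skipping, run the same axons through about 25 µm at full, half and one-third sampling, and compare total stops. Measure tortuosity from the inspected paths themselves, and obtain those paths by tracing every 0.8 µm section in both groups.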